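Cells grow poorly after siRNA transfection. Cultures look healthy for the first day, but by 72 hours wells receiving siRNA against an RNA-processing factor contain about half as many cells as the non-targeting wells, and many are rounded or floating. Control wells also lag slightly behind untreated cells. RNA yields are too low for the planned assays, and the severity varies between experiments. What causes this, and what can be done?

Most likely the cells need this factor and die as it runs out, with mild transfection toxicity adding to the loss. The causes to consider, in order, are:

1. The knockdown itself is lethal, as is common with RNA-processing factors. Harvest earlier, usually at 36 to 48 hours, or use less siRNA for partial depletion.
2. Delivery is stressing the cells, which would explain the lagging controls. Halve the lipid, omit antibiotics and change the medium after 6 to 24 hours. To reduce variability, use master mixes and counted, low-passage cells at 30 to 50% confluence.
3. The siRNA has a toxic off-target effect. Lower the dose or change sequences.

To distinguish these, compare two or three independent siRNAs at 2, 5 and 10 nM alongside untreated, lipid-only and non-targeting wells. Measure cell number and target protein at 24, 48 and 72 hours. Death that tracks depletion across sequences is probably on-target, which rescue with a resistant cDNA would confirm. Death with only one sequence despite similar knockdown suggests an off-target effect, while slow growth with lipid alone implicates delivery.

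For more RNA, scale up or pool wells at the earliest time with good depletion, which also limits artifacts from dying cells. If depletion and death cannot be separated, an inducible degron lets you collect within hours.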